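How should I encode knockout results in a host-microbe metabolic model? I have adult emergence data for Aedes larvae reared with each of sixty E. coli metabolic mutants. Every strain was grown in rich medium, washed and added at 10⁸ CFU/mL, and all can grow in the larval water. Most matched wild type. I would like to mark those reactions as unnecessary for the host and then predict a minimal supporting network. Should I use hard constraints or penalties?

For now, encode those reactions as unknown. Either option would build possible false negatives into your network. At 10⁸ CFU/mL, a mutant with a sizeable defect can support perfectly normal emergence. The likely reason is that larvae digest the inoculum and obtain nutrients made in rich medium. Washing does not remove what is inside the cells.

To get usable labels, rerun the whole panel, especially the apparently normal strains, from about 10³ CFU/mL with matched food. For a final 10 mL, include 100 µL of washed cells at 10⁵ CFU/mL, and plate to check. Nearly all the biomass will then be made on the diet you are modeling. Support for this exact dose is thin, so confirm that wild type performs reliably and raise it only as needed.

Track CFU in the water and in washed larvae through the fourth instar. Label a reaction as contributing when emergence falls, counts stay normal and complementation restores development. If counts fall too, leave it unresolved and try intermediate doses. Keep 10⁸ as a comparison showing which defects extra biomass can rescue.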